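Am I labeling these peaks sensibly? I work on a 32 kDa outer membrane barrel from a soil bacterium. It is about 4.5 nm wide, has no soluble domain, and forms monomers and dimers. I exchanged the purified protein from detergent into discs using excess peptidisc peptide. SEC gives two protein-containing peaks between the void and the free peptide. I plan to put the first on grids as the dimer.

Best answer: The detail that matters is your scaffold, which consists of many separate short peptides. Their number adjusts to the hydrophobic surface they have to cover. A dimer recruits more peptide than a monomer and makes a larger particle, so your choice of the first peak is sensible.

A barrel of this shape would deserve more thought in a tight circularized nanodisc. There the belt has a set length, and a second barrel gets in at the expense of lipid. The pair can end up in a compact oval that leaves the column after a lipid-filled disc holding one barrel. Your peptides impose no such limit on circumference, so that mechanism does not apply.

Take the central fractions of the first peak, avoiding the valley and any material near the void. Check their purity on a gel, concentrate them, and rerun a little to make sure the elution position holds. Then freeze your grids. Top views in the class averages should show two adjacent rings, which will confirm the label during normal processing. Keep the second peak as your monomer sample.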